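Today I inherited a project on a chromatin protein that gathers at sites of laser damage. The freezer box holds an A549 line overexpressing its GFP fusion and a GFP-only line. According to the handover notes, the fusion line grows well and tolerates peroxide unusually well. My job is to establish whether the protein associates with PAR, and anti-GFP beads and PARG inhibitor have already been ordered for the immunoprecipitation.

The peroxide tolerance catches my eye. If this protein strengthens antioxidant defenses, these cells may make little PAR when challenged. Too much CHD6 suppresses PAR, and blocking degradation doesn't restore it. My precipitate could be blank however well the protein binds.

Tolerance is only a hint, so I need total PAR blots first. Both lines will get an hour of 5 µM PARG inhibitor, plus or minus 1 mM peroxide. Normal induction would let me keep the original plan.

If the smear is largely gone, I'll provide the PAR myself. That means charging streptavidin-agarose with 50 µL of 10 µM biotin-PAR, quenching with 80 µM biotin, and washing. I'll lyse undamaged cells with protease, PARP and PARG inhibitors present, then give 2 mg of extract two hours at 4°C with 5 µL of packed beads. Whatever survives washing goes on a GFP blot beside the input.

I also need biotin-only beads, the GFP line, and GFP-CHD4 to prove that the beads work. If my protein is captured, I'll check whether PARP inhibition abolishes its laser recruitment.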